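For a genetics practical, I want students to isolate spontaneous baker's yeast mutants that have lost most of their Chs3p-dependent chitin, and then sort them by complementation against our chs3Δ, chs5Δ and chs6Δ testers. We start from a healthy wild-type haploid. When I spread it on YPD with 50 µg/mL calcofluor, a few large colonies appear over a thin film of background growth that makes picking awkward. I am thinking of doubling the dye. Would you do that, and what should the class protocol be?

I would double it. YPD with 100 µg/mL suits this selection.

The case for caution is the reverse experiment, in which you start from resistant chs6Δ cells and ask whether another trafficking mutation brings back a little chitin. There, YPD can conceal small gains at 50 µg/mL and inhibit strains for unrelated reasons at 100 µg/mL, so neutral-buffered synthetic complete medium at about 50 µg/mL is preferable. Your students start from wild type and want mutants that have lost most of their chitin. That is a large change, read as survival, and you are not inferring extra chitin from poor growth.

1. Prepare YPD agar, let it cool until the flask can be handled, and mix in sterile Fluorescent Brightener 28 to 100 µg/mL. Keep the plates covered, and make some without dye.
2. Before the class, confirm that the three testers grow on this batch and that the wild type is suppressed.
3. Have each pair start a culture from a separate colony, so that different pairs recover independent mutations.
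4. Spread roughly a hundred thousand, a million and ten million cells on separate plates. Crowding encourages background growth, so pick from the sparsest plate that yields colonies.
5. After about three days at 30°C, streak large colonies to purity. Retest them as tenfold dilutions with and without dye, next to the parent and chs3Δ.
6. Mate each confirmed mutant to wild type and to each tester of the opposite mating type, isolate diploids, and spot them on the same dye medium.

A sensitive diploid from the wild-type cross shows that the mutation is recessive. For such a mutant, a diploid that stays resistant with one tester points to a defect in that tester's gene. Mutants that complement all three probably affect another gene, such as CHS4 or CHS7, and make good material for discussion.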